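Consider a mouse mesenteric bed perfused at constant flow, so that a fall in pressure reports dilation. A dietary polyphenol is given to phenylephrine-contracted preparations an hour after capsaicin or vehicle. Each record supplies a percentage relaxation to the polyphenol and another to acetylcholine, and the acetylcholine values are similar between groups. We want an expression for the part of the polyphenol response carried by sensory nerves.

Approximate relaxation as R = S + N + P + H, representing sensory nerves, nitric oxide (NO), prostanoids, and hyperpolarization plus other routes. If capsaicin eliminates S and spares H, then

R(vehicle) − R(capsaicin) = S + NO lost − prostanoid dilation gained.

In rat mesentery, calcitonin gene-related peptide released by capsaicin removes nearly all stimulated NO within an hour. For acetylcholine, prostanoid gain cancels that loss, so unchanged relaxation cannot establish that N survived. The polyphenol may get no such compensation, inflating its apparent S.

To observe N, eliminate P with 10 µM indomethacin and H with 70 mM KCl, replacing equimolar sodium. Give companion beds 100 nM acetylcholine under these conditions, before treatment and at dosing time. This check matters because the evidence comes from one laboratory's male rats, and mice may differ.

To obtain S, eliminate N and P in both groups with 100 µM nitro-L-arginine (at least 45 minutes) plus indomethacin. At matched phenylephrine tone,

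S ≈ R(vehicle, inhibitors) − R(capsaicin, inhibitors).

A positive difference supports neural involvement. Zero remains ambiguous, because nerves acting through NO would violate additivity.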